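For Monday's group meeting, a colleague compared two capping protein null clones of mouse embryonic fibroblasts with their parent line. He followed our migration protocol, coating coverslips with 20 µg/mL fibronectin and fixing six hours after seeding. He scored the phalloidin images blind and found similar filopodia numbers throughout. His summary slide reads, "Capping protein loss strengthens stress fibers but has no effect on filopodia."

Review: The scoring was careful, but the claim holds only for fibronectin. Null fibroblasts grip that matrix with enlarged focal adhesions and can fail to show the many filopodia they produce on less adhesive surfaces. His prominent stress fibers fit that possibility.

He should rerun all three lines on plain glass and poly-L-lysine beside fibronectin, with equal serum and gentle fixation, and compare the null minus parent difference across surfaces. Live imaging should confirm that any new projections actually extend. Until then, the slide should read, "No increase in filopodia was detected on fibronectin."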